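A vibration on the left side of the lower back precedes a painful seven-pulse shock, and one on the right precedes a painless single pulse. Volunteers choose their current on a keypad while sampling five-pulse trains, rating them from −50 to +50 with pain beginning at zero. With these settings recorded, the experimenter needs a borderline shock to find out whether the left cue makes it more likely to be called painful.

Let T be the rating targeted during adjustment. Shortening the train subtracts S, because fewer pulses summate. Moving to test adds B, probably because control and predictability are lost and painful trials sensitize. The mean test rating is then roughly T − S + B, and ambiguity requires it to be near zero.

Reusing the threshold stimulus makes T and S zero, leaving all of B. Even with T = −5 and three pulses, B can win. Since ratings cluster near threshold, a few surplus points can make about three quarters of trials painful. Every new self-adjustment omits B again, so repetition cannot cancel it.

B must therefore be allowed for under test conditions. Calibrate five pulses to −5 or lower with a neutral vibration. Pilot at most three pulses, delivered unpredictably among conditioning trials, and average the two cues' proportions above zero. If that clearly exceeds 50%, try two pulses or −10. Neither is validated, so repilot and confirm that seven pulses still hurt.

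Recalibrate between blocks for drift, suspecting overcorrection if currents and ratings rise together. Keep the test shock identical across cues, and measure conditioning as their within-person difference.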